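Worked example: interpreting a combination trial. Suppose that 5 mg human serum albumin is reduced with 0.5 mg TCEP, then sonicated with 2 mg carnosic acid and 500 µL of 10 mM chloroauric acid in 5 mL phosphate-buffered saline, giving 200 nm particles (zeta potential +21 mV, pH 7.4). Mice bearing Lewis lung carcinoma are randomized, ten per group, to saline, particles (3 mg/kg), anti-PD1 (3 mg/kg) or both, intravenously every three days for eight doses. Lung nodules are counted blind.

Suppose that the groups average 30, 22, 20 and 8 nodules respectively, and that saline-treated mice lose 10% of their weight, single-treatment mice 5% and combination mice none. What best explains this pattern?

Start with each treatment alone. The particles remove 8 of 30 nodules, or about 27%, and anti-PD1 removes 10, or about 33%. If they acted independently, the remaining fractions would multiply, giving 30 × (22/30) × (20/30), or about 15 nodules. Simply adding the reductions would leave 12. The observed 8, a 73% reduction, is better than either prediction. Randomization and blind counting make allocation or scoring bias unlikely, although establishing synergy would require an interaction test on the individual counts.

Could the weight loss reflect drug toxicity? If that were its main cause, treated mice should lose more than controls, and mice receiving both agents should probably lose the most. The order is the reverse. Saline-treated mice have the most nodules and lose the most weight, single-treatment mice are intermediate on both measures, and combination mice have the fewest nodules and lose none. All groups share the injection schedule, so handling does not explain the differences either. Weight is following disease burden, as expected for a tumour that causes wasting.

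The best explanation is that the particles and anti-PD1 each restrain the lung tumours and work considerably better together, possibly synergistically, and that the lower tumour burden protects the mice from cancer-associated weight loss.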